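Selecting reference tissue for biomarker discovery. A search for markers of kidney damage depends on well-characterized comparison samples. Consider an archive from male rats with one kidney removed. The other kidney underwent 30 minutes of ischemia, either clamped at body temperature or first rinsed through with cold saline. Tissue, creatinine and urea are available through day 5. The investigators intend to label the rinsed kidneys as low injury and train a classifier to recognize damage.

These labels may be backward. Brief warm clamping is mild, whereas cold saline can cause greater, more persistent damage, so the classifier could learn injury as health. Assign labels from measured creatinine and blinded necrosis scores, especially on days 3–5, and use shams as the uninjured reference. For new flushed samples, use a preservation solution at 4 °C, since saline is similarly harmful at 4 and 15 °C. Evidence is limited and varies between laboratories, so compare the archive's rinsed and clamped groups before training.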